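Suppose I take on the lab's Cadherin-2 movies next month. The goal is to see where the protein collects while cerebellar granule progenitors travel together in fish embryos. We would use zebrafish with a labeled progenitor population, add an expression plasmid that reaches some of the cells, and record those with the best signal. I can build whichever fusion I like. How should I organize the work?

The cloning matters most. My instinct would be to remove the sticky outer region and assume the remainder is inert. But with its tail left on, that protein is a dominant negative. Strong expressers stay polarized, so they would look convincing in a still image, yet they fail to join chains.

The version that bright cells tolerate lacks EC2–EC4 and has mCherry where the tail was. I'll build exactly that, since there is no assurance that half the modification would work. I'll induce it by heat shock as migration begins, because I can't presume tolerance with a constitutive promoter.

Next comes behavior. Do bright cells leave, enter chains and head the same way as the non-expressing cells beside them? Siblings given the dominant negative will show me failure. If my reporter cells lag or veer off, I'll try weaker expression and film again.

Association gets its own checks, by co-immunoprecipitation and colocalization with full-length cadherin bearing another tag, plus a membrane stain to locate surface clusters. I'll hold off mapping the signal until the migration comparison is satisfactory.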